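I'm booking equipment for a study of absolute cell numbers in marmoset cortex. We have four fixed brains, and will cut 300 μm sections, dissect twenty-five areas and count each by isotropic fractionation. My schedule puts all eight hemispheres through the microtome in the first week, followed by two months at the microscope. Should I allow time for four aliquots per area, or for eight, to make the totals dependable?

Before choosing, consider how much handling comes ahead of the first aliquot. When something is split into hundreds of bits, even slight wastage per bit can become a large deficit. Further sampling of what remains only makes the depleted value more precise.

Your areas will be gathered from hundreds of section fragments, so eight aliquots might give you a very tight underestimate. Mouse cortex that is sectioned and microdissected can come out 25-30% short of intact cortex, even when no loss is seen, probably because of cumulative handling. I suspect a shortfall in marmoset too. However, brain size, section thickness and fragment size all differ, so you can't assume the mouse multiplier of roughly 1.4.

It is the first week that needs changing, since it would destroy your means of finding out. Send only one hemisphere per animal to the microtome. Dissect the other cortex without sectioning, to the same boundaries and with the same treatment of white matter, and book time to count it. Each animal's intact total divided by its regional sum gives the factor by which to multiply its areas before averaging. Check that the factors resemble one another, and report them with the uncorrected counts. Start with four aliquots, adding more where they disagree, and put those four intact cortices on the calendar first.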